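Seeing leukaemia cells die with the "inactive" compound PIR3.5, you might decide that its relative, the kinase inhibitor IPA-3, kills through side effects. That doesn't follow. In some lines PIR3.5 is, inexplicably, the more toxic of the two, so its toxicity cannot be the inhibitor's background.

In RNA splicing reporters, a supposedly neutral insert can contain a motif that suppresses a splice site. Measured against it, inert sequences appear to enhance splicing there. In each case, the reference has an activity that distorts everything compared with it.

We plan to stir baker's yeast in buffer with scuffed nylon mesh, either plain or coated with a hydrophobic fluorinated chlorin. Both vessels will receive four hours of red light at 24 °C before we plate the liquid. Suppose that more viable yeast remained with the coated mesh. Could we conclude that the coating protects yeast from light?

The parts line up as follows.

- Plain mesh is the reference, like PIR3.5 or the neutral insert.
- Its possible capture of yeast corresponds to their unexpected activity.
- Apparent protection corresponds to false enhancement, a reversal created by the baseline.

Protection would not be established. The coated mesh could even be killing yeast, but fewer than the plain mesh traps. Trying several other neutral references, as in splicing work, would not settle this, because none has the coated surface.

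On roughened acrylic, a hydrophobic fluorinated sensitizer can all but end the loss of E. coli, probably by discouraging attachment. Subtracting the uncoated loss then hides real killing. Yeast on nylon may differ, so test each mesh both lit and dark, at least three times. Capture should appear as a loss on plain mesh even in darkness. Estimate photokilling as the coated mesh's lit-minus-dark log reduction, less the plain mesh's lit-minus-dark log reduction.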